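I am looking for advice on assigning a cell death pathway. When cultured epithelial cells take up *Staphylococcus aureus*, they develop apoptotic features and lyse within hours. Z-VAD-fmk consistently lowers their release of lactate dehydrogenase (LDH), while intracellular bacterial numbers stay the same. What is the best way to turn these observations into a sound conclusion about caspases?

Repeat the drug and vehicle comparison with a staphopain A mutant, its wild-type parent and a complemented strain. This bacterial protease promotes apoptosis-like death, and Z-VAD-fmk inhibits it, so your protection could arise without caspases. Bacterial numbers cannot reveal this, since entry and early growth are normal without the enzyme.

For each strain, protection equals 1 − (drug LDH / vehicle LDH), after subtraction of matched uninfected values. Expect little early lysis from the mutant, and continue until there is enough to measure. Continued protection indicates another target. Its loss could mean either direct protease inhibition or caspases working downstream.

Next, infect caspase knockout cells, and use live imaging to see whether caspases switch on before membranes fail. Also assay purified staphopain A with a fluorogenic substrate at drug concentrations bracketing yours, alongside vehicle, enzyme-free and E-64 controls.

Direct inhibition is established only for the purified enzyme, so caspases may still contribute. Until you know, state the size and timing of the reduction, and explain that the drug inhibits both host and bacterial proteases.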